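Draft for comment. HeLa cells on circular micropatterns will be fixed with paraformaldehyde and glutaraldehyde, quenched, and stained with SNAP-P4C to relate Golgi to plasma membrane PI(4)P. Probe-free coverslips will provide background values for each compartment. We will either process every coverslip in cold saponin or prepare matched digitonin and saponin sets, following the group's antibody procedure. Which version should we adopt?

Comments. Glutaraldehyde autofluorescence is the obvious worry, but your probe-free coverslips will account for it. More consequential is that one option imports a rule made for another reagent. Such rules record what that reagent could detect, and following them with a different one can discard information for no gain.

Antibodies require the matched sets. Using them here would break the pairing between pools, which even identically shaped cells cannot restore. SNAP-P4C, for reasons still unclear, labels plasma membrane, Golgi and endosomes in the same cell, so adopt the first version:

1. Fix for 20 minutes in 4% paraformaldehyde and 0.2% glutaraldehyde, prewarmed to 37°C.
2. Rinse, and quench for 20 minutes in 50 mM ammonium chloride.
3. Stain on ice for 45–60 minutes in PIPES buffer with 500 nM probe, 0.5% saponin and 5% BSA.
4. Wash cold, post-fix in 2% paraformaldehyde, quench and mount.
5. Measure the pools within each cell, using markers to distinguish all three compartments.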